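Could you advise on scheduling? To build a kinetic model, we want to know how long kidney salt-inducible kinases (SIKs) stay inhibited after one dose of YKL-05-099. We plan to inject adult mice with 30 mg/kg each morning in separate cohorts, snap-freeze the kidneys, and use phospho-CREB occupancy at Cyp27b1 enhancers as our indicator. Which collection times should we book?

The timetable depends on what your indicator reports. You are treating a whole animal and assigning the response to one site, although changes elsewhere can feed the same measurement. Immunologists meet this when liposomes injected to kill abdominal macrophages also kill those in the liver, and the abdominal cells get credit for both losses.

In your case, the distant contribution would arrive as parathyroid hormone (PTH), which drives CREB phosphorylation through protein kinase A. Your drug can raise serum PTH at one and three hours, and that probably accounts for a phospho-CREB response rivalling the hormone's own. You could end up fitting a hormone surge and calling it the duration of kinase inhibition.

The surge isn't found in every laboratory, so book a pilot to look for it. Collect serum at 30 minutes and 1, 3, 6 and 24 hours for PTH and FGF23, which may dampen later gene expression. Include matched vehicles and SK-124, a chemically distinct inhibitor that can act with PTH and phospho-CREB unchanged. Take kidneys at one hour and add immunoprecipitation of CRTC2, the coactivator that SIK inhibition releases. If both drugs recruit it but only yours raises PTH and phospho-CREB, build the full time course around CRTC2, and include a group with PTH signalling blocked to isolate the drug's direct action, because PTH also inhibits SIKs and recruits CRTC2.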